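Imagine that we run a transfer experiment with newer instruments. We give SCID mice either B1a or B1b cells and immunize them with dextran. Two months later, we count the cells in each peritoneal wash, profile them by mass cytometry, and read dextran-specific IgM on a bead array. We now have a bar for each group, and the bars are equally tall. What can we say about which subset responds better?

Those bars come from whatever grew during two months in an empty host, and a B1a graft can become partly B1b. Neither group averages nor IgM per B cell will reveal that. So, for every mouse, identify B1 cells first, divide them by CD5, and multiply each share of live cells by the live wash count. Graph specific IgM against each subset. If it follows B1b within both groups, better than it follows total B1, suspect CD5-negative responders. The evidence is slim and varies between labs, so test this in your own animals.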